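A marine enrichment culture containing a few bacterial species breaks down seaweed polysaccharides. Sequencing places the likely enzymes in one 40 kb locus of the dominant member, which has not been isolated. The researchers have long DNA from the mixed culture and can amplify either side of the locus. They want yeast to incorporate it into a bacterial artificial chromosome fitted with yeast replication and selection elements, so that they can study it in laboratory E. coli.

The design follows from the ways in which a colony can arise.

A cut vector persists once it becomes a circle. Capture requires a rare target molecule and recombination on both sides, whereas end joining requires only the vector. Thus:

fraction correct ≈ captures / (captures + surviving empty circles)

Longer homology should increase captures, but by itself it leaves the second term dominant. To shrink that term, make reclosure lethal. Cut between the ADH1 promoter and URA3, so that rejoining restores expression and the cell dies on 5-fluoroorotic acid (5-FOA).

This works only if promoter and gene end up within about 130 bp. Putting the homology in that interval therefore restricts it to hooks of around 50 bp, and captures may fall to nothing.

However, yeast can also recombine through sequences set back from a DNA end. The homology can therefore be long and lie outside the cassette, giving the order **left arm, promoter, cut site, URA3, right arm**. Capture then discards the cassette, while reclosure reactivates it.

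In practice:

1. Set boundaries that include all upstream control regions of the terminal genes, and choose a digest that leaves the locus intact.
2. Amplify about 1 kb per boundary from within that fragment, retaining native order and direction.
3. Reduce the promoter-URA3 junction to a short linker by overlap PCR, including a restriction site found nowhere else in the construct.
4. Join the parts by overlap assembly in a backbone lacking any other copy of the cassette.
5. Open the linker and introduce 0.1–0.2 µg vector with 2–4 µg digested DNA into ura3 spheroplasts. Select for the backbone's yeast marker with 1 mg/ml 5-FOA.
6. Screen even sparse plates by PCR for the locus's ends and center, and confirm plasmids by digestion. If empty circles prevail, verify that uncut vector confers 5-FOA sensitivity.

Practical support is modest and comes from Streptomyces, with the effects of arm length and position unseparated. Mixed DNA also dilutes the target, so gauge the yield with a small first transformation.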